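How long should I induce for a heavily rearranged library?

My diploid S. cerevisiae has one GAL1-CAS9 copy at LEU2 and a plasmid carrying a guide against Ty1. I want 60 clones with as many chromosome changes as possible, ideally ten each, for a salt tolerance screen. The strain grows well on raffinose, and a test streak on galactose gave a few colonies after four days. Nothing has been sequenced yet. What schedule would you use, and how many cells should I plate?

Most people would first try several days on galactose, expecting changes to pile up. That mainly costs viability. Expect about three alterations per clone, excluding aneuploidy, whether you induce for hours or days.

Cutting promotes loss of heterozygosity and chromosome loss, and either can remove your only CAS9 copy. Survivors probably pick up a few changes, lose the gene and stop changing, while cells that keep cutting mostly die.

1. Induce for two to four hours, then plate a few hundred cells on glucose. Most should live. On continuous galactose, you would need roughly a thousand times more.
2. Remove the guide plasmid, since expression leaks on glucose.
3. Genotype CAS9, but keep the negatives. Your streak colonies have probably lost it and are probably rearranged too. Tally the event that removed it separately, because you selected for it.
4. Sequence a pilot batch, counting a paired terminal deletion and duplication as one candidate rearrangement.

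These estimates rest on little evidence, so let your pilot set the budget. I would not plan on ten changes each, and repeated pulses are untested.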